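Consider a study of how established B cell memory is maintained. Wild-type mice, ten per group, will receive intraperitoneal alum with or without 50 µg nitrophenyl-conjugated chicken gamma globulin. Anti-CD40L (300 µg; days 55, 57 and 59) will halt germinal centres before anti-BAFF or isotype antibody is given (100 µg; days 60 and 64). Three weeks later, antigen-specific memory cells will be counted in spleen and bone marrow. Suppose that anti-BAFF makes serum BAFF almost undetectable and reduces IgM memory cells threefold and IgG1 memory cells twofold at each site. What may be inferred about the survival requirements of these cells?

A fall in memory cell numbers can reflect reduced production, movement elsewhere or loss. Production is largely dealt with by the design. By day 60 the memory pool is established, and both groups have received anti-CD40L to halt residual germinal centre output. The alum-only mice define background staining, while the serum measurement supports effective BAFF neutralisation.

Could the missing cells simply have moved into the circulation? Blood normally contains only a few percent of a mouse's lymphocytes, roughly a tenth or less of the number in the spleen. To accommodate half to two thirds of the splenic memory pool, as well as the cells missing from marrow, it would have to carry many times its usual share and still be doing so three weeks later. Lymphocytes ordinarily leave the blood within about an hour, so this would require a sustained failure of homing or retention. Those processes depend mainly on chemokines, integrins and sphingosine-1-phosphate, whereas BAFF principally supplies a survival signal, and blocking it ultimately lowers circulating B cell numbers too. The matching declines in spleen and marrow also exclude a simple shift between those sites. Relocation is thus an implausible explanation for a deficit this large and lasting.

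Established memory cells divide rarely, so reduced proliferation is also unlikely to halve their numbers in three weeks. Cell loss is the natural interpretation. About a third of IgM memory cells and half of IgG1 memory cells remain, which suggests greater sensitivity in the IgM population, subject to the variation between mice. The survivors could be BAFF-independent or merely declining more slowly, and ligand blockade does not identify the receptor involved.

We may infer that established IgM and IgG1 memory B cells both depend substantially on BAFF for their survival in vivo, with IgM memory apparently the more dependent.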